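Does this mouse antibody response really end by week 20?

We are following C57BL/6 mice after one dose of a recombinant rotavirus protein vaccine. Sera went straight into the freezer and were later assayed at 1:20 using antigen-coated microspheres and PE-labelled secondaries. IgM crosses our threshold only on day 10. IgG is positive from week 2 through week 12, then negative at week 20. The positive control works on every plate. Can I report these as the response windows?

Best answer: A bead signal depends on how much secondary antibody can reach the bound antibody, and active complement in serum can apparently obstruct that access. Freezing preserves complement. In mouse serum at 1:20, readings may be about half to a tenth of what they should be. A strong control survives that loss, but the weak beginning and end of a response can disappear.

Before reporting those windows, take early, peak, week 20 and negative sera and divide each in two. **Hold one portion at 56°C for 30 minutes before diluting it.** Do this only once, since extra heating can harm mouse IgM.

Assay the pairs side by side in twofold steps from 1:20 to 1:160, with separate IgM and IgG detection. For each pair, compute heated median fluorescence divided by unheated. A ratio well above that of the negatives suggests suppression, as does an unheated reading that grows on dilution. Dilution alone may recover plentiful IgG, but it can leave weak IgM undetected.

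Next, rebuild your thresholds from about 25 negative sera, using mean + 3 SD for every combination of isotype, treatment and dilution. Heating can lift the threshold by up to about half, so your old one could create false positives. Pick the condition that best distinguishes weak responders from negatives, probably heated 1:20, and rerun the whole series that way.

Heated readings should drop smoothly with dilution, and uncoated beads should stay near background. Because heat might also expose epitopes, test the explanation by adding guinea pig complement, about 4 units per 240 µL of diluted heated serum. Expect suppression to return. Reheating should bring back IgG, but early IgM may not recover.

Labs have had mixed results, so keep heating only if your own pairs show better separation without damage. Call remaining negatives "not detected under these conditions." A negative neutralization test would not overturn weak binding, since it can be less sensitive.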